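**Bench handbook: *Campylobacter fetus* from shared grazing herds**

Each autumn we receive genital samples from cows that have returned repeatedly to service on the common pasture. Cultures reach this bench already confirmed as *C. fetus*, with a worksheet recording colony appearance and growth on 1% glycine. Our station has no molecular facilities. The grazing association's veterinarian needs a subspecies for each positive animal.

Writing "subsp. *fetus*" straight from a positive worksheet can conceal notifiable venereal disease, because *venerealis* may keep growing through 1.1% glycine. Leave the subspecies undetermined until these steps are complete.

1. Prepare 0, 1.0, 1.1, 1.2, 1.3 and 1.5% plates to locate where growth stops. Calculate on the volume after adding blood, since 1 g/L separates the closest levels.
2. Plate McFarland 1 suspensions in duplicate and incubate microaerobically (36–37°C, about three days), so that endpoints are comparable.
3. Include genotyped *fetus*, classical *venerealis* and intermedius, because evidence for the cutoff is sparse. Accept runs where all grow at zero and only *fetus* exceeds 1.1%.
4. **Require clear growth above 1.1% for *fetus*,** as lower levels can support either subspecies.
5. Run cysteine H2S and selenite tests to separate the biovars. Both are positive in *fetus* and intermedius, and negative in classical *venerealis*. Repeat doubtful or conflicting results.
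6. Report presumptive names with the levels used. Misidentification remains possible, so refer suspected *venerealis* and all breeding certification cases for genetic typing.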